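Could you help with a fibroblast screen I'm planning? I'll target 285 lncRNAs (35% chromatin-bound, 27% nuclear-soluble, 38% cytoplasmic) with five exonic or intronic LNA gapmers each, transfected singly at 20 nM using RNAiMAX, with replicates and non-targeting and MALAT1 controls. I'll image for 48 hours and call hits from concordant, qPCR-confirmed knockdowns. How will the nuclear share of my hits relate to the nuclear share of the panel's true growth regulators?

The nuclear share of your hits will match that of the true regulators if a regulator is about equally likely to be detected in each compartment. The main thing to consider is therefore whether gapmers miss cytoplasmic RNAs, or whether intronic designs fail often enough to hide a class of targets.

Gapmers recruit RNase H1, which acts in both the nucleus and the cytoplasm, and transfected oligonucleotides reach both. Every cytoplasmic lncRNA also begins as a nuclear transcript, where it can be cut before export. Chromatin-bound and nuclear-soluble RNAs are good substrates too. Intronic gapmers cleave the precursor and cut off the supply of mature RNA. They could lag for a very stable transcript, but many lncRNAs turn over within hours, well inside your 48-hour window, and exonic designs attack the mature pool directly. Lipid delivery at 20 nM is a normal working condition for all of these.

Most variation in knockdown will come from the individual sequence and the accessibility of its site, and five designs per target cushion that. As a rough illustration, suppose each gapmer independently worked half the time against nuclear targets but only 40% of the time against cytoplasmic ones. You would get at least two working gapmers for about 81% and 66% of targets, respectively. A true nuclear share of 62% would then appear as about 67%. With perhaps 20 to 30 hits, that shift amounts to one or two genes, against sampling noise of roughly nine or ten percentage points. Some regulators will be missed, but the losses should be spread fairly evenly.

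Expect the nuclear share of your hits to be about the same as the nuclear share of the panel's true growth regulators. If growth regulation is unrelated to localisation, both will be near 62%, counting chromatin-bound and nuclear-soluble RNAs together.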